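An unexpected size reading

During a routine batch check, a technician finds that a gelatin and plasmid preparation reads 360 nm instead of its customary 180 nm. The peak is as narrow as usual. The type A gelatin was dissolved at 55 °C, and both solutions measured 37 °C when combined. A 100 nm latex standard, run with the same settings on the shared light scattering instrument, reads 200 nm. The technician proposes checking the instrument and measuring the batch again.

Discarding this batch as badly mixed would blame the wrong step. Gelatin and plasmid do form particles of about double the size, with a much broader distribution, when combined near 55 °C. These solutions met at 37 °C, however, so that explanation does not apply. The standard is wrong by the same factor as the sample, which points to the measurement. The technician should proceed as proposed: verify the viscosity, refractive index and temperature settings, confirm that the standard reads correctly, and remeasure the preparation.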